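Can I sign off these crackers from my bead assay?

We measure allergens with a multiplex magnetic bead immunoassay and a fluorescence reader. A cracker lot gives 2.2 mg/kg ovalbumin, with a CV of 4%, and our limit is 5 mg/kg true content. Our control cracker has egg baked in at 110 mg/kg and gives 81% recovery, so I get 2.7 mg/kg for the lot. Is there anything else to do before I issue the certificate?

Hold the lot. Recovery of baked egg can roughly halve between your control's level and a few mg/kg, even with tight replicates. Your lot fails if recovery is below 2.2/5, or 44%, which is plausible. The evidence is limited and comes from ELISA, but beads also depend on extraction and antibody binding, so check yours. Bake egg into crackers at 0, 2.5, 5, 10 and 25 mg/kg finished weight, extract them alongside the lot, and interpolate content between the bracketing readings. Release only if the lot reads below an independently prepared 5 mg/kg reference by more than the measurement uncertainty.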